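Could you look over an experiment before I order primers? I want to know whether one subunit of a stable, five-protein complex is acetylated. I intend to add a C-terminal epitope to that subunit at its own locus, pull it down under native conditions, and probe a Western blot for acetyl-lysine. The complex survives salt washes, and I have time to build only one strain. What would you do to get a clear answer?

Use your one strain to tag a partner, and leave the subunit you care about untagged. A terminal tag can suppress its carrier's acetylation, so your current design could give a false negative. A small epitope is no guarantee, and neither is normal growth or assembly.

1. Pick a partner that recovers the target well and whose fusion runs well away from it.
2. Purify with washes that preserve the complex, and divide the eluate between a silver stain and blots.
3. Check that the target resolves from its neighbors, and identify its band by mass spectrometry.
4. Read that band with two independent anti-acetyl-lysine antibodies, since they recognize different sites.
5. Compare samples as acetyl signal divided by target recovered. A blank bait band is inconclusive.

The evidence for suppression comes from unquantified blots of one protein, the yeast septin Shs1, and yours may tolerate a tag. If you later need a tagged version, first compare its normalized signal with that of the untagged protein.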